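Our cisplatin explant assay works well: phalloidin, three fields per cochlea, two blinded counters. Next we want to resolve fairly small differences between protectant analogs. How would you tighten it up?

The biggest gain will probably come from pairing, since variation between animals and litters usually exceeds counting error. Give one ear an analog and the other your parent compound, randomizing sides, and spread every comparison across several litters. For your two closest candidates, compare them directly within each pup.

Add myosin 7a to the phalloidin. In neonatal explants, cisplatin can leave a bundle with no cell body beneath it, which both counters would score as a survivor. The error is modest but could blur close analogs. Check individual planes down through the cells, count only bundles with a body in every group, and tally bodies without bundles separately.

Choose a cisplatin dose that leaves about 40 to 50% of outer hair cells, and test the analogs near the parent's half-maximal protective concentration, because saturating doses make good compounds look identical. Match solvent, age and timing, and include untreated and cisplatin-only controls in every run. For the finalists, run five or six concentrations to separate potency from maximal protection.

Fix your fields at set percentages of cochlear length, since a small shift along the damage gradient can mimic a drug effect. Count about 200 µm per field, adding fields in the region with partial loss. Keep both blinded counters.

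Treat the animal as the unit of replication, with pup and litter in the model. Estimate numbers from a paired pilot: detecting a 10 point difference with a 10 point standard deviation of paired differences takes about ten pairs at 80% power, and a 5 point difference takes about 34. Confirm the winner in fresh litters, as the best performer in a screen is usually flattered.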